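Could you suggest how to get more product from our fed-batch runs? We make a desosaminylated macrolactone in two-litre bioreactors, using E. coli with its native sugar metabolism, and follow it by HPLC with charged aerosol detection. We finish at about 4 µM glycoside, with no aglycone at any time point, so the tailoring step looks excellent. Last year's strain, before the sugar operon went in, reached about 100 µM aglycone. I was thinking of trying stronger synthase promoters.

The drop from 100 to 4 µM stands out. Adding sugar genes can collapse polyketide output while conversion stays complete, so your clean traces do not establish adequate supply. Rerun both strains under identical feeding, then divide molar glycoside plus aglycone by the older strain's aglycone. If that stays near 0.04, postpone the promoters. Delete rmlC, wecDE and vioAB where present, since they drain the sugar precursor, and retain rmlA and rmlB. A tenfold gain is plausible, but the evidence is narrow and comes from flasks, so confirm it in triplicate reactor runs.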